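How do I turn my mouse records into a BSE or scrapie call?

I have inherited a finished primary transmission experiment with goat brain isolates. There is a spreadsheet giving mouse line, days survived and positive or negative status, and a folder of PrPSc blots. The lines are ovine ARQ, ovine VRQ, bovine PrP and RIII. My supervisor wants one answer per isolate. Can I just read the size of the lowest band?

Best answer: Band size alone will mislead you, because the mouse helps determine it. Known goat BSE can come out as 21K in some animals, while classical scrapie can come out as 19K, probably because certain hosts favour a minor CH1641-like component. Even two lines with the same PrP sequence can differ, with BSE giving uniform 19K in one and occasional 21K in the other. Your spreadsheet supplies what the bands lack.

Start by verifying that the groups for each isolate shared one homogenate. Find the BSE and scrapie controls for every line, since you cannot borrow expectations from another line.

Next, tally the positive brains one by one as 19K, 21K or mixed. A single 19K leaves BSE possible. A handful of 21K results is no reason to dismiss BSE or declare contamination.

Then remove negatives that died before day 100 and calculate this for each line:

Efficiency = (positive mice ÷ eligible mice) × survival score.

The score comes from the positives' mean survival in days. Use 1.00 for under 200, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 from 600 onward.

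What matters most is the ranking. An isolate is BSE-like when VRQ comes below both ARQ and bovine PrP. For BSE, expect a substantial gap, with VRQ at perhaps a third of the others or less.

Now return to the blots. A dominant diglycosylated band in bovine PrP mice supports BSE, and much less glycosylated 19K points to scrapie. RIII mice should show 19K with BSE and 21K with scrapie, including the CH1641-like kind.

Write "BSE excluded" only if ranking and blots both indicate scrapie. Write "inconclusive" if they disagree or every line transmitted poorly.

These guides rest on sparse data, so check them against your controls. Weak inocula can skew rankings, and nobody should assume the rule works for mixed infections.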